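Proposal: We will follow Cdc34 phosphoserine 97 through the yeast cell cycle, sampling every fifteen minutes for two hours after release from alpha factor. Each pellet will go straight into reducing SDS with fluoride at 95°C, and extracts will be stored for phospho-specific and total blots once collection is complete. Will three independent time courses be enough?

Review: This schedule commits all the material to one irreversible treatment before any is examined. Replication averages out scatter, but a loss built into the treatment recurs every time.

You could finish with three flat time courses, infer that the site is unused throughout the cycle, and have no cells left to check. For reasons still unknown, putting cells into hot SDS can extinguish this phospho signal even with fluoride present, although total Cdc34 persists.

Three courses is a reasonable start, but schedule an extraction test ahead of them. Split one asynchronous culture between your method and unheated glass-bead lysis in cold 1% Triton buffer with 50 mM NaF, 5 mM EDTA and protease inhibitors. Compare phospho-to-total ratios on one gel, using 50 µg each. Until that decides the method, bank any time points as pellets frozen in liquid nitrogen.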